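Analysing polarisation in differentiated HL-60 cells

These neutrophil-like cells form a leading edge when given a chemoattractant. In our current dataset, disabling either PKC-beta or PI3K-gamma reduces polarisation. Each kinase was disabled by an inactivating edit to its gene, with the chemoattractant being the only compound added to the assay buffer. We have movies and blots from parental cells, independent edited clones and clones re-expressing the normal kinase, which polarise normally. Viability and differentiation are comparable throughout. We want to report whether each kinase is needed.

A lost response identifies a kinase only if the intervention acted through that kinase. This becomes a problem with small-molecule inhibitors, which can share an unintended target. Go6983 and LY294002, for instance, both reportedly affect L-type calcium channels, and in cells carrying those channels they can wrongly implicate PKC and PI3K despite good controls. Such experiments call for unrelated inhibitors, activators and direct channel blockers.

Here the kinases were disabled genetically, so there is no inhibitor to have a shared off-target. Independent clones and restoration by the normal gene tie each defect to its kinase. Proceed with the ordinary analysis.

1. Define a polarised cell before opening the movies, for example as one with a single leading edge and a distinct rear at a fixed time. A fixed rule keeps scoring consistent.
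2. Code the filenames and score every eligible cell in the selected fields, so that expectations cannot influence the counts.
3. Divide polarised cells by total scored cells for each condition, then subtract that line's unstimulated fraction. This separates the induced response from resting shape.
4. Calculate one value per line for each independent differentiation. Cells sharing a dish are not independent replicates.
5. Compare edited lines with the parental and re-expressing lines run on the same day, and give differences with confidence intervals. Matching by day accounts for batch variation.
6. Plot each clone separately beside its blot, viability and differentiation data, so that readers can see the agreement.
7. State that the activity of each kinase is required for full polarisation under these conditions. Use the word "full" because the response is reduced, and leave the order of the kinases open because these comparisons do not establish it.

The conclusion can be written from the data already collected, with no added drug panel.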